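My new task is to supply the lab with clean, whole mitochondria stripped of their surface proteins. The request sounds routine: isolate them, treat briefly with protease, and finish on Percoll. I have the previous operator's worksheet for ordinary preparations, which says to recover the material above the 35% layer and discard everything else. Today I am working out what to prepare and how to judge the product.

The instruction to discard worries me. It assumes that trimming a little protein leaves density unchanged. Yet an isolated mitochondrion may be buoyed up by scraps of other organelles, and proteolysis could cut those loose. The worksheet's position may partly describe contamination. My product could end up beneath the 35% layer with both membranes whole.

How sure am I? The evidence covers a single Acanthamoeba strain, and the explanation has not been directly tested. So my essentials are a 50% cushion, an untreated companion tube, and keeping both interfaces.

For the cushion, stock Percoll mixed 1:1 with double-strength buffer gives me 50% in 0.28 M sucrose. Further dilution with isotonic buffer supplies the rest. From the bottom, I need 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.

For the sample, I first wash off inhibitors and reserve the companion portion. I find a proteinase K dose that clips exposed proteins without reaching intermembrane-space proteins, and apply it for 10 minutes at room temperature. Stopping requires ice, PMSF to 0.5 mM, and two volumes of cold buffer containing inhibitors. After 6 minutes at 12,000 g, I ease the pellet back into suspension and load it. The gradients need an hour at roughly 42,000 g in swinging buckets at 4 °C.

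At harvest, I anticipate the control at 25%/35% and the treated material at 35%/50%. I pierce the side for about 2 mL per interface, dilute each separately with 12 mL of isotonic buffer, and pellet at 15,000 g for 10 minutes.

To judge the product, I compare mitochondrial and contaminant markers across the fractions and inspect the membranes by electron microscopy. Mitochondrial area divided by the area of all cellular material gives me purity. Only then do I throw anything away.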